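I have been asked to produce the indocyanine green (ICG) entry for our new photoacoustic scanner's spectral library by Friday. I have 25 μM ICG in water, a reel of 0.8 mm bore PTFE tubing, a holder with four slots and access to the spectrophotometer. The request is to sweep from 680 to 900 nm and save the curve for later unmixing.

First I need to know whether I will be measuring dissolved dye. Aqueous ICG adsorbs to PTFE and seems to aggregate there. I should expect a ring, a peak near 800 nm instead of 780, and two bands closer in height. Dividing by pulse energy won't undo that, because the dye itself has changed.

I'll fill the spare slots with identical tubes of water, copper sulfate and nickel sulfate, matching the salts' peak absorbances to the dye's. All three absorbers need cuvette spectra.

Before drawing regions, I must look at the cross-sections. An ICG ring beside solid sulfate discs means adsorption, whereas rings everywhere suggest bandwidth or reconstruction.

Then I'll average each whole tube, wall included, subtract background, and multiply by copper's absorbance over copper's signal at each wavelength. If nickel then matches its cuvette curve and ICG doesn't, I'll investigate the container.

A ringed, shifted curve stays out of the library. I can't just subtract 20 nm, since that figure rests on little evidence. I'll try other tubing and require a filled disc and cuvette agreement.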